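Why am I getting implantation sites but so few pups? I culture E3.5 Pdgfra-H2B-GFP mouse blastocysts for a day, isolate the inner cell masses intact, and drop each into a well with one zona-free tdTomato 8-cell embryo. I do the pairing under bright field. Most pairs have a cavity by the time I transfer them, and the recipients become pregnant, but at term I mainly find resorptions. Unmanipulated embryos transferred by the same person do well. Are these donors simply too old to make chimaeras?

Donors of that age can give live chimaeras. The likely trouble is which side meets the host. Your inner cell masses have an epiblast face and a polarised primitive endoderm (PE) face, and they cannot make trophectoderm. **Put the PE against the blastomeres, with the epiblast pointing away.**

Outward-facing PE stays on the surface where host trophectoderm should be. The resulting embryos cavitate and implant but fail before term, and pairing without regard to the faces probably produces many of them. The suggested explanation, still unproven, is that early blastomeres can surround PE they touch directly, whereas polarised trophectoderm cannot later spread over it.

1. After immunosurgery, locate the GFP-positive layer under a fluorescence stereomicroscope. Orient every donor with a sorted layer, whatever its nominal age.
2. Move donor and zona-free host into M2 with 300 µg/ml phytohaemagglutinin. Keep them apart so that they cannot stick prematurely.
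3. Still under fluorescence, turn the green face towards the red blastomeres. Nudge them together until they adhere.
4. Rinse in M2 and place each pair in its own well of KSOM under oil.
5. Check the orientation again, since a loose donor could roll and reattach the wrong way.
6. Culture a pilot batch for 48 hours and stain for CDX2. Continuous trophectoderm should enclose every donor cell.
7. For births, culture for about 24 hours and transfer to the oviducts of day-one pseudopregnant recipients. Leave out any embryo with PE reporter signal on its outer surface.

You can test this diagnosis by looking for surface GFP in aggregates made your old way. Neither a cavity nor an implantation site tells you that enclosure worked. Even with good orientation, expect only a minority of transferred embryos to reach term.

This advice covers intact, cultured donors with a single host. Freshly flushed E4.5 donors, dissociated cells, injection and sandwiches between two hosts remain untested, as does judging the faces by morphology alone.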